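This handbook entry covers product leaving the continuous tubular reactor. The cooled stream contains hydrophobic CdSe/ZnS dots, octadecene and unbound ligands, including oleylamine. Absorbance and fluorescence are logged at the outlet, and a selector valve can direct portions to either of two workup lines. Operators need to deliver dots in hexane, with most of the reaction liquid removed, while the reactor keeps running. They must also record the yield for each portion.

Alternate between two bead columns, loading one while the other is washed and emptied. Always load with methanol.

1. Test each new recipe by shaking crude, beads and methanol under a UV lamp. The beads should light up. Suspended flocs or floating oil warn of poor capture, and a crude that dissolves completely cannot be handled this way.
2. Pack both columns with octadecyl-silanized, nonporous glass beads measuring 70–110 μm. Oil wets this surface, and coarser beads would hold less.
3. Calibrate each line with a pulse of dye. The volume eluting 99.5% of its integrated response, VE, scales the washes to that line.
4. Condition with methanol, then merge the reactor stream with methanol at the inlet. This is the decisive step. The liquids remain separate, and the oil anchors the dots in a layer on the beads. Do not substitute ethanol from the centrifuge procedure, because less oil is retained and the precipitate will not stick without it.
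5. Begin with 2 mL of crude per 24 mL column, at 10 mL/min or less. Divert the feed before the glow passes three quarters of the bed, to leave a margin. If dots leak, examine wetting and decrease the portion.
6. Apply about 2 VE of methanol, which extracts contaminants while the dots stay put.
7. Apply about 0.5 VE of ethanol afterward. It mixes more readily with oil and ligands, so it cleans faster but can dislodge product. Trim this step whenever the waste fluoresces.
8. Elute with hexane, which redisperses the dots, and collect until the emission fades. Return to step 4.
9. Log yield as absorbance times volume for the product, divided by the same quantity for the feed, using dilution-corrected first-exciton readings. Losing around one fifth is normal.

Treat these settings as starting values for a twin-column arrangement. Verify each line by yield, quantum yield and gas chromatography of residual ligands before leaving it unattended.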